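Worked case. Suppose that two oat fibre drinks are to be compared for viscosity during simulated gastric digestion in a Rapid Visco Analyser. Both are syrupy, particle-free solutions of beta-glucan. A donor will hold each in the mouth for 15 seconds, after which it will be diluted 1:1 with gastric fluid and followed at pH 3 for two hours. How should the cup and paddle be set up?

Samples that come from the mouth raise the question of whether they will mix when stirred. A chewed cereal bolus can be hauled around a smooth cup intact, probably because it has no fixed surface to break against, and the readings then represent the digest poorly. Three thin wall baffles are used to counter this.

That behaviour requires a cohesive lump. These drinks are already solutions, miscible with gastric fluid, and contain nothing that must disintegrate. The ordinary arrangement is suited to such liquids. Use the smooth cup and standard paddle, stir both drinks at 120 rpm and 37 °C, and compare final apparent viscosities from randomised triplicates.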